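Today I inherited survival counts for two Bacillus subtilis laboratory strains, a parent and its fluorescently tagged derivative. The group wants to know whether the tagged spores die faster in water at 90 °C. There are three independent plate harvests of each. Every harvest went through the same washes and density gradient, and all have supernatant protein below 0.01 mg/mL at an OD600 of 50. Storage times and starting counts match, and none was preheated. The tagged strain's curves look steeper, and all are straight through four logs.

Before attributing this to the strain, I should consider whether handling could produce it. Lightly washed spores survive wet heat longer than purified ones, most noticeably when they come from plates. Had the parent merely been rinsed while the derivative went through a gradient, I could be looking at a cleanup effect, even with matching core water, calcium dipicolinate and germination.

That did not happen here. All six harvests were purified alike, and the protein readings agree that they are clean. I have no purity mismatch to investigate and no reason to request new preparations.

I will do the ordinary analysis. For each harvest I will fit log10(N/N0) against time and calculate D = −1/slope, which is appropriate because the lines are straight. Then I will compare the three values for each strain, treating harvests as the replicates, and give the difference with its uncertainty. If the derivative's values are convincingly lower, I will report that its purified spores die faster than the parent's in water at 90 °C.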